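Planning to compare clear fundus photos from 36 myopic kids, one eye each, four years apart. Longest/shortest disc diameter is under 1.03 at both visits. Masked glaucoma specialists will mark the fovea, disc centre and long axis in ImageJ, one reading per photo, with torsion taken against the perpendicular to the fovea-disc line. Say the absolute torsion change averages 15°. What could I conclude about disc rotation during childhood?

Let's start with what the torsion measurement needs. It was designed for oval discs, whose long axis is easy to locate, and conventionally for those with a diameter ratio above about 1.1. Our discs are almost circles. At 1.5 mm across, the longest and shortest diameters differ by less than 45 µm, or about 22 µm at each edge. That is comparable to the uncertainty in placing the margin, even in a clear photograph.

How much error would we need to produce your result? With no rotation, independent errors with a standard deviation of about 13° per reading give a mean absolute change of 15°. That is entirely plausible here, and taking absolute values stops the errors cancelling. Completely random axes would give about 45°, but beating that could simply reflect slight ovality or readers favouring the vertical. The fovea-disc reference corrects for head tilt, but neither it nor masking makes the axis better defined.

Even with perfect marking, we have a second problem. A little uneven growth at one margin can swing the long axis of a near-circle through tens of degrees without any tissue turning.

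So we cannot conclude that the discs rotated, or that they stayed still. The 15° could be entirely measurement noise and tiny shape changes. We should have the same photos re-marked independently to see whether repeat readings differ by as much. To test rotation itself, we should register the visits and track landmarks such as vessel crossings at the disc margin, reserving long-axis torsion for clearly oval discs.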